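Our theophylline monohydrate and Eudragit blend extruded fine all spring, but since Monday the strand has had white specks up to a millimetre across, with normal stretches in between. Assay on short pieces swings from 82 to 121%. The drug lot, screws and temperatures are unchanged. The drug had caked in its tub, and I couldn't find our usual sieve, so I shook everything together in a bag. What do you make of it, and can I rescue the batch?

The specks are almost certainly theophylline lumps from the caked tub, and the batch is probably recoverable. Shaking in a bag won't break agglomerates, and theophylline melts at about 270 °C, so they can survive extrusion and leave rich and lean stretches.

To confirm, cut out a few specks and assay them against normal strand, or sieve some leftover blend and assay what is retained. Drug-rich specks settle it. If they turn out to be bubbles under the microscope, check moisture and venting, though bubbles alone wouldn't explain that swing in assay by weight.

I'd handle the material this way:

- Pass any unextruded blend through a 250 to 500 µm sieve, crushing the lumps through rather than discarding them, since they hold the drug. Tumble for 10 to 15 minutes.
- Pool all the strand, including the normal stretches, and mill it to below about 250 µm, chilling it if it smears. Blend and assay the powder, then re-extrude a small portion at your usual settings before committing the rest.
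- Assay ten pieces from across that run, aiming for a mean of 95 to 105% and an RSD below about 3%. Compare impurities and dissolution with a spring batch, because a second pass can change release.

Check the tub's water content before using it again. The monohydrate holds about 9%, and caking suggests it has gained or lost moisture, which changes how much you should weigh. Your first pass probably also drove off water that was plasticizing the polymer, so start the rework at a lower feed rate and watch the torque.

If the rework fails, or this batch must be directly comparable with the earlier ones, start afresh. Gently grind and sieve the drug, mix it with an equal amount of Eudragit, then add the rest in stages. For non-GMP work, a clean stainless steel tea strainer will do until your sieve turns up.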